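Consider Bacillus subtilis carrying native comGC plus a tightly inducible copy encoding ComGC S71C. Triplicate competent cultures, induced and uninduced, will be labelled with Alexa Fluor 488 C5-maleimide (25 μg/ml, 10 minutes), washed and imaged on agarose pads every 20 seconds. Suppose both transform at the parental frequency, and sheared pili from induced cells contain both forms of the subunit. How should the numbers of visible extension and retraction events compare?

I start with what makes an event visible. Maleimide needs an accessible free thiol, which S71C supplies. The native ComGC cysteines form a disulfide, so without a reducing agent they should take up little dye. Uninduced cells can therefore have working pili that remain dark. Other surface thiols may give some cell-body fluorescence, but should not mimic filaments that grow and shrink.

Could the substitution spoil the subunit, perhaps by disturbing that disulfide? Normal transformation alone would not settle this, because native ComGC could cover for it. However, the variant is also present in sheared pili, so it is being assembled, and its incorporation leaves transformation intact. For the prediction to fail, variant-containing pili would have to be largely inert while a separate native population did the work. That seems unlikely when both subunits feed the same machinery.

Then I consider the labelling and handling. The small dye should cross the porous wall and reach pilin in the membrane, so pili assembled after washing can still draw on labelled subunits. A brief exposure could modify other proteins, washing could break some pili, and the pad could hinder others, while illumination gradually bleaches them. These effects would have to stop or hide nearly all movement to erase the contrast, and I expect them only to lower the counts. Likewise, 20-second frames will miss fast cycles, and bleaching or dilution with new unlabelled pilin may make later extensions harder to see.

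I expect clearly more visible extension and retraction events in the induced cultures, confined to the competent subpopulation, and essentially none in the uninduced cultures. Within induced cultures both directions should appear, although the counts need not match, since pili already extended and labelled can be seen retracting without their extension having been filmed. The difference between cultures would reflect the ability to label pili, and would not imply that induction makes them more active.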